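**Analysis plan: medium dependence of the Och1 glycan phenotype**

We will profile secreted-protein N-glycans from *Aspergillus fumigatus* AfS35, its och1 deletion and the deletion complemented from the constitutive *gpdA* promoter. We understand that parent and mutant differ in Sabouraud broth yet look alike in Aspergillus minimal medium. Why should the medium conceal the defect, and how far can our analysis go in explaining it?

**Rationale.** The strains match in minimal medium because the parent also lacks the extra glycans there. The gene is probably expressed less in that medium, given that driving it from *gpdA* brings out at least some of them.

**Samples.** Each strain will grow in both media for three days at 37 °C. Profiles will represent equal secreted protein, with uninoculated broths processed alongside.

**Primary comparison.** A parental peak will count as Och1-dependent if mutant and blank lack it and complementation restores it. Finding such peaks only in Sabouraud will confirm that minimal medium conceals the defect.

**Explanatory comparison.** Extra peaks from the *gpdA* strain in minimal medium will show that strongly expressed Och1 can affect glycans there. Glycan profiles do not measure native expression, so we will compare the parent's och1 transcript levels between media by RT-qPCR.

**Reporting.** The recipes differ in several respects, including nutrient sources. We will therefore attribute the effect to the whole medium, and judge Och1's native contribution from the Sabouraud cultures.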